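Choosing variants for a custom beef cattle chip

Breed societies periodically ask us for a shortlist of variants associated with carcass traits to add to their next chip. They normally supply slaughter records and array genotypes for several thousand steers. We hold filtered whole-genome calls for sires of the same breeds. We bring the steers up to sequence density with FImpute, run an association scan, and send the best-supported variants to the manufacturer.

1. Tabulate array markers and sequence variants per non-overlapping megabase before preparing files. Submitting everything unexamined is risky, because one short, variant-rich, marker-poor block can terminate FImpute and cost the shortlist an entire chromosome.

2. Label marker-poor windows, giving priority to variant-rich ones. Use chromosome medians for comparison, since no threshold is established. Leave them in initially, as many will run.

3. When a chromosome fails, delete its worst labelled block from both genotype files and the map, reindex, and resubmit. This is quicker than blind trimming and should precede requests for more memory.

4. Cross-validate in five folds, reducing sequenced sires of the client's breed to array markers and holding them out of the reference. Plot the correlation between true and imputed genotypes per megabase, because these blocks can impute badly in completed runs while barely moving chromosome averages.

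5. Hold back hits from windows below roughly 0.7, because unreliable associations waste chip positions.

6. List deleted intervals as untested, so that the society does not conclude that they contain nothing useful.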